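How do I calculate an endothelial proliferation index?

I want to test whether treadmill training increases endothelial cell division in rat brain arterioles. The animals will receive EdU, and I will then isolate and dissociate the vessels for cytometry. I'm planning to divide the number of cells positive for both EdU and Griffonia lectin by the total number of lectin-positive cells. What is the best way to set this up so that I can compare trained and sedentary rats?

Best answer: Fix the denominator first, because your formula could be measuring smooth muscle proliferation. That lectin is familiar as an endothelial stain in mouse brain. In rat brain arterioles, though, after Liberase TM and trypsin and with EDTA in the staining buffer, it binds smooth muscle and leaves CD31-positive endothelium unstained.

This isn't seen consistently across labs, so test a spare digest before you start training animals. Combine lectin, anti-CD31 and anti-CD11b in different colours, with a single-stain control for each. Look at live singlets and drop the CD11b-positive microglia and macrophages. If the lectin-positive cells lack CD31, they are probably smooth muscle, and you should confirm that with smooth muscle actin before reporting anything about them. If the lectin tracks CD31 and spares everything else, your original gate is valid.

For the experiment itself, use a fixable viability dye and antibody fluorophores compatible with your EdU chemistry. Within the live, single, CD11b-negative gate, calculate this for each rat:

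Index (%) = 100 × EdU-positive CD31-positive cells ÷ all CD31-positive cells.

Compare that index between your groups.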